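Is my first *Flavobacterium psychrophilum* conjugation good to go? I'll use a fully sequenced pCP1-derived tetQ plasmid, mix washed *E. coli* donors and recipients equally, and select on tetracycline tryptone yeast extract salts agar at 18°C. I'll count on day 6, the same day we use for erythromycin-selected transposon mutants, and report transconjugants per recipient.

Best answer: People will ask whether the construct is right, but your sequencing covers that.

Look instead at how you'll recognise success, which is by colonies arriving on schedule. Timing only separates real from false positives if they appear at different times. When they overlap, a familiar wait gives confidence and no information.

Your transposon mutants take 5–7 days, and so can recipients that have acquired nothing on tetracycline. Expect the possibility of hundreds by days 6–7, even from a donor without plasmid. Nobody has established why. You would overstate the frequency, perhaps for a mating that failed entirely.

So, not yet. Put aac(6′)-aph(2″) in place of the tetQ coding sequence and use 10 µg/mL gentamicin, which yields transconjugants in 3–4 days with no colonies from a plasmid-free donor. Include that control, matching cell numbers and plate batch, and check both daily. Restreak candidates and extract the plasmid, since PCR straight off the plate can detect donor DNA. If you must keep tetQ, first titrate tetracycline against the control mating, at your real density and for the whole incubation.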